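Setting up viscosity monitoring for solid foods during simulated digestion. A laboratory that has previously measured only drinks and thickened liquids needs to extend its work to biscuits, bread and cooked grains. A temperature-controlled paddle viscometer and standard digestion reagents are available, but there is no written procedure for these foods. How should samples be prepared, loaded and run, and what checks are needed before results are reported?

Base the procedure on INFOGEST, adding a standardised mechanical chewing step, and treat the output as comparative torque or apparent viscosity. The main new difficulty is getting solids dispersed so that the paddle senses them.

Test foods as eaten and measure their moisture. Crush biscuits to about 2 mm, and mince bread and grains, fixing the crust proportion, cooking method and time since cooking. Match dry matter with water, then mix 1:1 with simulated salivary fluid for two minutes at 37 °C, with amylase at 75 U/mL final. Human chewing is more realistic but more variable, and needs ethical approval. Freeze-drying and milling suits comparisons of soluble fibre, but destroys the food's structure.

Pilot each food, because in a smooth cup a cohesive bolus can ride round on the paddle unmixed. If so, keep the standard paddle and attach three evenly spaced vertical wall baffles for it to break against. In a Rapid Visco Analyser, 1 × 1 × 50 mm plastic strips leave about 1 mm clearance, but other cups need their own trials. Check that the paddle turns freely and the strips survive warm acid, then use the same geometry throughout.

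Add the bolus to an equal volume of warm gastric fluid and adjust to pH 3, establishing the acid requirement on a spare portion. Add fresh pepsin to 2,000 U/mL and load to a fixed volume covering the paddle. Disperse every sample with the same brief, fast mix, unless you want to follow bolus breakdown. Run covered for two hours at 37 °C, using the lowest speed that keeps all the foods suspended, trying 100 to 160 rpm first. For an intestinal stage, dilute 1:1 again at pH 7, with pancreatin (100 U/mL trypsin activity) and 10 mM bile, and run the same fill volume for two more hours.

Before reporting, check the instrument with a viscosity standard, and run a fluids blank, an enzyme-free control for each food and at least three independent digestions. Confirm enzyme activities and final pH. Inspect and sieve the contents after every run, because an intact lump or settled layer can give a smooth, misleading trace, while trapped particles give spikes. Keep unsmoothed traces, since with baffles the time until spikes cease is a rough guide to disintegration. If readings barely exceed the blank, increase the solids. If grains keep jamming, use an unbaffled cup and a vane with more clearance, or digest separately and measure the liquid phase.

Report geometry, speed, dry matter, particle size and values at fixed times with their spread. White bread makes a convenient reference for tracking drift between batches.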